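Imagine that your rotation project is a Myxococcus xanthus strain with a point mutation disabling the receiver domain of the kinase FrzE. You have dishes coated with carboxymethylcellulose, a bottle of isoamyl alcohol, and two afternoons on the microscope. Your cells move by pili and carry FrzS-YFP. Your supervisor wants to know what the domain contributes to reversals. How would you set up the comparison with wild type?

Draw a grid of twelve conditions. The rows are mutant, wild type and a pathway null. The columns are zero, roughly 0.04%, 0.075% and 0.15% alcohol. Check that cells move, take a frame every 15 seconds for at least 10 minutes per cell, and score only direction changes in which FrzS-YFP swaps poles.

You will be tempted to use just the last column, where wild type reverses plentifully. But this mutant stops reversing above about half that dose. You would see cells that never turn back and announce that the domain is needed to activate the pathway.

Now look at the low doses. There the mutant reverses more than wild type, because it has lost a brake. Why does it quit under strong input? Perhaps excess signal disables the switch, or perhaps the domain is needed to reset it. We don't know which.

So plot all three curves. When the mutant begins above wild type and ends below it, show the entire response and reject the description "required activator."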